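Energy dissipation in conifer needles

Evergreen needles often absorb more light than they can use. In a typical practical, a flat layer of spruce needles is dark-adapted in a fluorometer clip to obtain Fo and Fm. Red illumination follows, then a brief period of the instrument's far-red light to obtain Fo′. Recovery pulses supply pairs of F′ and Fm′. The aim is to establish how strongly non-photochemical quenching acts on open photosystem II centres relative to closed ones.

Comparing Fo′ directly with Fo assumes a constant measuring beam. An integrated far-red source can break that assumption by intensifying the beam, making needles appear less quenched than they are. An error of a percent or two is serious, because the difference being measured is itself small.

The remedy is to record an inert fluorescent standard at identical settings and multiply all far-red readings by its signal without far-red over its signal with far-red. A non-fluorescent blank tests for additive offsets. Photosystem I emission, measured or varied around 30% of Fo, is then deducted from every reading. Open-centre quenching equals (Fo/Fo′ − 1) × Fm/Fo, and closed-centre quenching equals Fm/Fm′ − 1.

Their ratio should be confirmed graphically, since quenching may decay during reopening. A plot of Fm/F′ − 1 against closed-centre quenching has that ratio as its slope, and each point comes from readings within one second. Include only points with essentially complete reopening and no actinic light. Give each needle sample its own line, because photoinhibition can displace the intercept.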